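A yeast nucleus that stains brightly for the protein RPA might be taken to have extensively trimmed DNA breaks. Some of that brightness, though, can come from clumps of unknown nature, which appear even where trimming is impossible.

A strong polymer band in washed cellulose might likewise be taken for successful grafting. Yet loose crosslinked particles, caught during precipitation, survive washing and absorb at the same infrared frequency. Both measurements count bystanders along with the target.

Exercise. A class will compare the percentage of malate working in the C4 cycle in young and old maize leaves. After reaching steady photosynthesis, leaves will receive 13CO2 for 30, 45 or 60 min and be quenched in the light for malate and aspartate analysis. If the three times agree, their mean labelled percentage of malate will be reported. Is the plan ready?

Solution. The plan accepts a stable total as a specific one, although bystanders can give steady signals too. The counterpart of the clumps and particles is probably non-photosynthetic malate that labels over minutes. Whichever leaves hold more of it would seem to commit more malate to the cycle than they do. It cannot be masked or filtered out, but early sampling should largely outrun it.

As written, the plan yields only upper bounds. Add replicates at 0, 5, 10 and 20 s for each age. Plot each sample's percent unlabelled malate against percent unlabelled aspartate, which tracks photosynthetic labelling. Fit a line and report 100 minus its intercept. The gap may be small, as laboratories' results vary, so compare this with the plateau at both ages.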